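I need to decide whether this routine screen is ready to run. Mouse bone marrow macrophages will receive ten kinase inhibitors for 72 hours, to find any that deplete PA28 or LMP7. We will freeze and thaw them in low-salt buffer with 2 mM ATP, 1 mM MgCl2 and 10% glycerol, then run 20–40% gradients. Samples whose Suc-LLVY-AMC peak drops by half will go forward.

The plan lets a single collective activity decide which samples get examined for individual proteins. Any filter like that is blind to losses that the rest of the system can cover, and because rejected samples are never revisited, its mistakes stay hidden.

Even total PA28α/β loss could fail our cutoff, since the macrophage peak can remain almost unchanged. Cover from 19S-capped particles is a reasonable guess at why. LMP7 loss brings in standard β5, with reported effects running from a decrease through no change to a large increase, for reasons still unknown. Meanwhile, a compound that simply inhibits proteasomes could pass. We might pursue that one and drop every real hit.

It isn't ready, then. I will add PA28β and LMP7 blots for every lysate, whatever its activity, and call depletion from those. As other groups get mixed results, I will also run wild-type, PA28-deficient and LMP7-deficient controls in our buffer beforehand. The twofold rule goes, and any replacement must come from the direction, separation and scatter of those controls. Shortlisted samples will get a core α-subunit blot to check for a general loss of proteasomes.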